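When does a control vouch for a dose? I've been reading about PR-957, which blocks one subunit of the proteasome, the cell's protein shredder. A dose just sufficient for one proteasome subtype leaves another partly active, so the subunit's contribution is underestimated.

Likewise, withholding tryptophan switches on Chlamydia's starvation genes without causing the loss of downstream transcript that harsher starvation produces in another gene, probably because that needs a deeper shortage. Both times, an easy responder certifies too mild a treatment.

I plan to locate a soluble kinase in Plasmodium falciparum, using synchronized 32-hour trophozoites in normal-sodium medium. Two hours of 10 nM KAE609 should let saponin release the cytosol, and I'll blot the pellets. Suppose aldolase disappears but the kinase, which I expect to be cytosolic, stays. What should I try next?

I too would be letting one responder speak for another, which may need a stronger push. Aldolase is my sensitive subtype, or my starvation gene, and a kinase that escapes less readily would look organellar. Only the pattern carries over, since nobody knows why proteins leak differently.

A cytosolic enzyme can partly remain at 100 nM yet vanish at 1 µM, while mitochondrial and apicoplast signals persist. So I'll compare vehicle, 100 nM and 1 µM for 2 h, with saponin validated for drug-dependent aldolase release. Should aldolase ever remain, I'll check stage and saponin first. Otherwise, I'll judge the kinase at 1 µM.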